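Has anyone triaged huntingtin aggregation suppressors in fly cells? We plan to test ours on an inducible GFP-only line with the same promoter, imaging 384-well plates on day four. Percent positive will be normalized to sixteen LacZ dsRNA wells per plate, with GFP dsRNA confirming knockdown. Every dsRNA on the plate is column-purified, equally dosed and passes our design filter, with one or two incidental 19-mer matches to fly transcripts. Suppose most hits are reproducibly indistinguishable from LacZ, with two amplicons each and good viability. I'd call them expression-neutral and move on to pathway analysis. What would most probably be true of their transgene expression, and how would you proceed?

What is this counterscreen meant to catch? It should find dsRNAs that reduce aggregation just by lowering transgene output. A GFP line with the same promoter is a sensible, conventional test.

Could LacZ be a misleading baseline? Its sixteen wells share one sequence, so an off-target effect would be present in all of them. Does the design filter exclude one? No, it allows one or two 19-mer matches, and a single match can be enough to silence a fly gene. If that gene supports transgene expression, LacZ lowers GFP, and normalization relabels the reduced level as 100 percent.

What would that cost? Hits that suppress aggregation just by making less huntingtin could match LacZ and pass. Both amplicons would agree, because their effect is real, and viability could stay good. Pathway analysis might then present general expression machinery as aggregation biology. A truly neutral hit could even be set aside for appearing to raise GFP.

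Can the number of matching hits reassure me? Not enough, since selecting for less aggregation also favours lower expression. I can't tell from this plate whether they and LacZ are all normal or all low.

For now I would call them only indistinguishable from LacZ. Run a small, independently repeated comparison of LacZ, untreated cells and an unrelated, equally dosed dsRNA without 19-mer matches. Induce them identically, and extract per-cell intensity too, since percent positive can hide dimming. If they agree, keep the baseline. If LacZ alone is low, replace it and retest the hits in both lines. Only hits that hold against a validated control should enter the pathway list.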